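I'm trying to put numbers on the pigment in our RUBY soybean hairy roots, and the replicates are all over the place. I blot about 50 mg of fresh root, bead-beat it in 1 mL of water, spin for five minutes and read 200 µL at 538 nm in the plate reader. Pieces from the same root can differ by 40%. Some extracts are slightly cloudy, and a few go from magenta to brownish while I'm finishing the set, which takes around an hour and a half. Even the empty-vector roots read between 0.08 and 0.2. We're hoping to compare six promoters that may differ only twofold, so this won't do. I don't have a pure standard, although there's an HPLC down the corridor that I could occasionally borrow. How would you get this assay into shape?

Haze is probably your main error, followed by enzymatic browning. Grind frozen tissue, extract in 1 mL of cold 50% methanol with 20 mM fresh sodium ascorbate, and keep it dark on ice. Spin at 16,000 g for ten minutes at 4°C, transfer and respin. Read batches of twelve promptly, subtracting A650 from A538. Empty-vector readings should approach zero.

Pigment also varies with root age, so pool equivalent segments, using ten or more independent roots per promoter, randomized across batches.

First, extract one powder five times and reread after ninety minutes, aiming for under 10% variation and little drift. Check linearity by dilution.

You can report betanin equivalents without a standard, using 60,000 per molar per centimetre and correcting for path length. Borrow the HPLC only if background persists.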